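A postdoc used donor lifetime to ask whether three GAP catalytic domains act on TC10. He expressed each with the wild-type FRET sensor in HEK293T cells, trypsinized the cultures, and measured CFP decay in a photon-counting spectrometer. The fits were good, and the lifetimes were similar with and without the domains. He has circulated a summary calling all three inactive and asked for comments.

These decays cannot support that conclusion. The harvest alone can switch TC10 from nearly fully on to off, so the donor lifetime may already be as long as any GAP could make it. Measure undisturbed monolayers on a lifetime microscope, or by ratio imaging. First confirm that sensor alone resembles the active mutant and that p190RhoGAP shifts it toward the inactive mutant, with all controls attached. Then retest the domains. The suspension setup is better suited to GEFs, which should shorten the lifetime from that switched-off starting point.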